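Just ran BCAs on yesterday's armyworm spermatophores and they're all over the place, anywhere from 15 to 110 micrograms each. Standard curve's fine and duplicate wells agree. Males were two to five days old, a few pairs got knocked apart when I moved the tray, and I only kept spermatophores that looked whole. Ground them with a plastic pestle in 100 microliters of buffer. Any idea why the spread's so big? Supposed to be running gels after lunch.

My best bet is uneven extraction. The wall is tough and tends to slip around a plastic pestle, and duplicate wells only show that you pipetted the same lysate consistently. Look for intact bulbs or large fragments in the low tubes. Snip them with fine scissors, regrind, spin for ten minutes at top speed and repeat the BCA alongside a couple of high samples. If the low values jump, it was extraction. Stubborn material usually gives up more in 1 to 2% SDS, but treat all samples alike and leave out DTT until after the BCA.

Next, check whether the pairs that got knocked apart gave your lowest values. A spermatophore left in the female before filling finished could look whole while holding less protein. Interruption doesn't always mean an incomplete one, though. A beet armyworm male separated five minutes in goes on to finish his outside the female, so any you collected from males may be full. If you didn't note which pairs they were, treat samples that stay low after regrinding as suspect.

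Some spread will also be real. Older and larger virgin males tend to transfer more, and previously mated males less, though I wouldn't expect age alone to explain sevenfold. Time before freezing matters too, because the contents start leaving the spermatophore after mating.

You can still run the gels. Load equal protein from undisturbed pairs, about 10 micrograms per lane for Coomassie. Your weakest sample is only 0.15 micrograms per microliter, so 20 microliters gives 3 micrograms, which is fine for silver stain. Run a suspect sample or two beside a good one at a matched load, since missing major bands would suggest incomplete transfer or selective extraction. If you're comparing amounts per male, load equal volumes instead.

Next time, use three-day-old virgins, let pairs separate naturally and freeze females within a fixed time, say 30 minutes.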